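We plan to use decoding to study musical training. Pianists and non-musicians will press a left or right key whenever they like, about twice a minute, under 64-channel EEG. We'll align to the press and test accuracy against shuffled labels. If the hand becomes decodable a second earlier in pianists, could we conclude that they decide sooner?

You would be ranking groups on a number that has more than one ingredient. Whichever group has more of the irrelevant ingredient will seem to have more of the interesting one. In brain imaging, a smoothing method that follows anatomy can earn a better accuracy score merely because it smooths less.

Your extra ingredient is sluggishness. Slow activity that differs at the press also differs well before it, and alignment discards the occasions when that state led nowhere. If pianists' signals fade more slowly, they will appear to decide sooner.

An aligned ramp can therefore reflect relaxation time, the span of a signal's memory, even when nothing forecasts the choice. Make your main analysis past-only windows, cut at regular times throughout each wait and scored on held-out blocks for what happens next. Estimate each group's relaxation time too, and run your aligned classifier on simulations with those dynamics and randomly gated presses. Shuffling labels cannot replace this, since the selected epochs really differ. If the simulations reproduce the gap, it is no evidence of earlier decisions.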